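A measurement describes only the material that reaches it. If an earlier step sets aside a fraction rich in the target, the total reads low.

Food microbiologists, for example, count bacteria by sequencing the gene gyrB. Their broad primers also copy a relative, parE, which supplies most of the reads for many species. Deleting those reads as off-target makes these species look scarce, so the two counts must be added.

Likewise, analysts measuring plasma steroids first precipitate the proteins and throw them away. Bound steroids can go too. A brief protease digestion beforehand improves recovery, probably by releasing them. In both cases, apparent waste holds something that should have been counted.

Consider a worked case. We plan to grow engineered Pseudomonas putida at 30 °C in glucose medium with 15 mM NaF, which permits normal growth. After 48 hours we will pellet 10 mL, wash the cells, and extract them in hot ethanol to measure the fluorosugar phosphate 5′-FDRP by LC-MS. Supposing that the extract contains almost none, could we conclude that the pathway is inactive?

The plan judges a whole culture from one of its fractions. That is safe only if the rejected fraction holds little target, because anything in it is scored as never having existed. Here the medium corresponds to the deleted reads and the protein precipitate, and product in it would make a working pathway look dead.

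The product's charge seems reassuring, but charge only restricts diffusion through intact membranes, and fluoride can damage them while growth stays normal. In this system 5′-FDRP accumulates mostly in the medium, although whether it leaks or is exported is unknown. An empty extract therefore cannot show inactivity.

Sample both fractions before adding fluoride and at about 2, 24 and 48 hours, calibrating for submicromolar concentrations in the medium. Keep the wash, and spike pellets before extraction to measure recovery. For each fraction, multiply concentration by volume and divide by recovery, then judge the pathway on the sum from the same volume of culture.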